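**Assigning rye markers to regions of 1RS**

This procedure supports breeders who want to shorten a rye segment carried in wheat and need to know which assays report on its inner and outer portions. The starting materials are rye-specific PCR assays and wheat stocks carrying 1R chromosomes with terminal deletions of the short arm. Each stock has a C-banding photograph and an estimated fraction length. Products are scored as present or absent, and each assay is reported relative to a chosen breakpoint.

1. Test wheat without rye, the complete 1R addition and the telosomic stocks. This establishes which arm each assay detects.

2. Run the chosen stock beside at least two independent stocks broken nearer the telomere, including the next one out. A stock can keep a distal fragment invisible to banding, so its own positive result cannot establish position.

3. Report "proximal" only if the chosen stock and every longer stock amplify, because a true inner locus survives all those breaks. Report "distal" if the chosen stock is negative and the series is otherwise consistent.

4. Repeat assays that amplify from the chosen stock but fail in longer ones, since single reactions can fail. When many share the exception, list them as a separate bin and locate them without that stock, which is probably rearranged.

5. With many assays scored, sort the stocks so that their marker sets fit inside one another as closely as possible. Microscope estimates can misorder neighbouring breaks or make different breaks look identical.

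6. Compare placements with a rye assembly or genetic map before release, so that breeders have independent support for their flanking markers.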